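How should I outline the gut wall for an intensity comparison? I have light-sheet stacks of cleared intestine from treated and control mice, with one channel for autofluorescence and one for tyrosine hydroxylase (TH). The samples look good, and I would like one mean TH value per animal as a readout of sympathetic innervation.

The usual outline, drawn on autofluorescence away from tears, can include incomplete wall. Outer muscle can peel off with the myenteric plexus, lowering the signal while leaving tissue that looks normal by eye and almost normal in slices.

Blinded to group, first reconstruct 3D surfaces from both channels. Rotate them, looking for steps where muscle ends, and keep only wall with complete myenteric and submucosal plexuses. With TH showing, also cut out bundles arriving from the mesentery, whose brightness inflates the mean. Then divide summed TH intensity by the retained volume.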